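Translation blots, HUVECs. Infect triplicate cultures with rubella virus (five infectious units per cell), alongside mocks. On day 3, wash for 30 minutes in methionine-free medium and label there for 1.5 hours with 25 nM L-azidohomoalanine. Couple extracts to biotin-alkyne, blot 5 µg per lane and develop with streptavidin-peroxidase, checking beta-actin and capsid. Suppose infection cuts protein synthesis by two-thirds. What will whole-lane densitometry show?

Let's follow the label from the medium to the blot. Azidohomoalanine must enter the cell and compete with methionine for its tRNA synthetase, which prefers methionine by roughly hundreds of times. Normal labelling uses about 25 to 50 µM, and we have 25 nM, a thousandfold less. Starvation lowers methionine, but protein breakdown keeps supplying it, plausibly at micromolar levels. Only a tiny fraction of new proteins will therefore carry an azide. The method can readily detect a two-thirds fall at normal doses, but here we have very little to couple to biotin.

Next we load 5 µg and add streptavidin, which finds biotin whatever its origin. Cells contain naturally biotinylated carboxylases, giving bands near 75, 130 and above 200 kDa, and biotin-alkyne also labels some protein nonspecifically. These signals reflect existing protein, which we have equalised between lanes. If new protein supplied, say, a tenth of the mock signal, a two-thirds shutoff would lower the total by only about 7%. Actin would confirm loading and capsid would confirm infection, but neither would expose the failed labelling.

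We should expect similar whole-lane values for infected and mock cultures, dominated by a few background bands, with little or none of the expected fall to one-third. We should check whether nM is a typo for µM, label at 25 to 50 µM, and include no-label and cycloheximide lanes. Once we have a cycloheximide-sensitive smear and subtract background, infected lanes should read about one-third of mock.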